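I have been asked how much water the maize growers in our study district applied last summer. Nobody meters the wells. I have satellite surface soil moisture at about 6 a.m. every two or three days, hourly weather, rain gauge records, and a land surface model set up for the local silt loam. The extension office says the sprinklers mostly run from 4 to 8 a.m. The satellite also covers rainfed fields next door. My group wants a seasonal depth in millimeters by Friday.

If I fit a constant watering rate, my total could be about half again too high. Pulses can leave modeled soil wetter on average than the same water applied continuously, probably because less evaporates. That goes beyond the satellite passing at a wet moment, and a linear reservoir estimate would miss it, since its mean ignores timing. The fit would fill the gap with extra water, and just 0.01 cm³/cm³ can cost me 20% or more.

Those sizes rest on one model and site, and other labs' results are mixed, so I will check mine first. I will run equal totals on morning and continuous schedules and compare mean moisture at overpass times. Varying the total gives S = Δmoisture/Δirrigation, and my likely error is (morning moisture − continuous moisture)/S.

The decision that matters most is to give every candidate run the 4 to 8 a.m. schedule. I need to ask which days, too. If nobody knows, I will repeat everything for the plausible calendars and report the spread.

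Next I will look for model–satellite offsets over the rainfed fields. I must not rescale the observations to an unirrigated run's climatology, which would erase my signal.

I will use 20-day windows initially, since starting moisture tends to dominate below about 10 days. Each gets about 100 candidate amounts, from a range that does not reach much further above the likely value than below it. Otherwise noise becomes positive bias, especially in rainy spells.

Each run's weight is exp(−Σ(observed − simulated)²/(2σ²)), summed over the window, with σ the observation error standard deviation. I will normalize the weights, subtract gauged rain from the weighted mean water input, and resample states for the next window.

Before summing the season, I will retrieve known synthetic totals under right and wrong schedules and use them to settle the window length. I will judge by seasonal bias, because weekly correlation can look excellent either way.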